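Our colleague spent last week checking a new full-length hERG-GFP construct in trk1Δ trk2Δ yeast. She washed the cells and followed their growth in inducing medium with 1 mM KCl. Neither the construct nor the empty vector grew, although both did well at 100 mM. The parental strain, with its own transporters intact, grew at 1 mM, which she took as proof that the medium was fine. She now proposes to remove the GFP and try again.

Recloning is premature, because a working channel would give this same result. Full-length hERG supports growth at roughly 5–10 mM KCl, and 1 mM suits only cells with efficient uptake. The parental strain grows on trace potassium, so it cannot validate the selection. A C-terminal GFP is not expected to affect rescue noticeably.

She should find where empty-vector cells begin to grow and select just beneath that level, where a weak uptake route can make a difference. To do so, she should inoculate washed cells of both transformants at OD 0.05 into her inducing medium, at pH 6.0, with 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl. After four to five days at room temperature, she can compare the slopes of ln(blank-corrected OD) against time. The right concentration gives hERG its largest repeatable advantage while the vector barely grows, and 7.5 mM is a reasonable first guess.

Not every lab finds the same window, so she needs to confirm it with her own strain and medium.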